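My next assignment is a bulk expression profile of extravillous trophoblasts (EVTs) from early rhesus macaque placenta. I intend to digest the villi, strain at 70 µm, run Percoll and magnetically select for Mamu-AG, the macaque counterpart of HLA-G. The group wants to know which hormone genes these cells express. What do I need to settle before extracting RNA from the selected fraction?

I need to know what the column retains, since all of it will contribute RNA. In human first-trimester villous digests, HLA-G selection can recover syncytiotrophoblast fragments despite straining and Percoll. With macaque tissue and another antibody, that is only a risk, but it could put syncytial hormones on my EVT list.

I'll stain an aliquot with Hoechst and score about 600 objects, looking for several nuclei sharing one cytoplasm and counting cell clumps separately. Human fragments are about 25–80 µm across, but I'll measure sizes here myself. Finding none would put them below roughly 0.5%, and I would proceed while staying cautious about very abundant syncytial transcripts.

If I see some, I'll pick the smaller, mononucleated cells by pipette under a microscope, confirm that they express EVT markers, and compare them with whole eluate by qPCR for CGB and my target hormones. Should fragments alter the answer and be too numerous for picking, I'll try a strainer of about 20 µm and recount to measure removal and EVT loss before sequencing.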